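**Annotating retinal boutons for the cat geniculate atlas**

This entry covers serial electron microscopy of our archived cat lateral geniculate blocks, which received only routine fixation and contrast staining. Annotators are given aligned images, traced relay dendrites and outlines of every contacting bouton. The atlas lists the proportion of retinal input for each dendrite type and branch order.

1. **Shortlist boutons of any size with pale or ambiguous mitochondria.** This only yields candidates, because interneuron dendritic terminals (F2 boutons) can be equally large and pale. Stopping here risks overstating retinal input.
2. **Search every section of each candidate for incoming synapses.** A bouton that both gives and receives contacts is F2, regardless of shade. Vesicle shape may be too poorly resolved to help.
3. **Establish where each survivor comes from.** An incoming contact can be missed, but a parent dendrite with release sites reveals an interneuron. An axon with uniformly pale mitochondria supports a retinal call. Log doubtful origins as unresolved.
4. **Enter R/N to (R+U)/N as the putative retinal proportion.** Here N is all boutons, R is accepted candidates and U is unresolved candidates, so the range shows classification uncertainty. Record the number of pale F2 boutons too.
5. **Grade mitochondria in verified interneuron terminals with their identities hidden.** Support for this precaution comes from limited mouse material, and findings elsewhere vary, so test whether it applies to our cat blocks.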